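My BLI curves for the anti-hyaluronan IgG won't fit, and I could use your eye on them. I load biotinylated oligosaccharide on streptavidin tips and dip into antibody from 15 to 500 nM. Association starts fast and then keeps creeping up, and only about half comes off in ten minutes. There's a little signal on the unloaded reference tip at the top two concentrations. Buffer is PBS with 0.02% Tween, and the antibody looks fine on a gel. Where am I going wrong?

The likeliest problem is the orientation of the assay. With sugar on the tip, an IgG can bind with both arms and rebind nearby before it escapes. That gives a fast phase, a slow creep and incomplete dissociation, which a 1:1 model won't fit. A long hyaluronan oligosaccharide adds to this by offering overlapping sites.

First, cut the loading about tenfold and try a few levels, roughly 0.01 to 0.1 µg/mL, keeping the lowest that gives an antibody response of 0.1 to 0.3 nm. Use the shortest oligosaccharide that binds well, and quench the tips with biocytin. Run about 2 to 125 nM antibody, with two to three minutes of association.

Nonspecific binding probably contributes at the top two concentrations, given the reference signal. Add 0.1% BSA, raise the Tween to 0.05%, and use that same buffer in every step. Subtract both a quenched reference tip in antibody and a loaded tip in buffer, which corrects for drift.

Aggregates are the third possibility, and an SDS gel won't reveal noncovalent ones. If the creep survives those changes, check by SEC or DLS and rerun with the monomer fraction.

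The quickest way to separate these is one run at 60 nM, comparing high and low loading, each with and without BSA. Faster, more complete dissociation at low loading points to avidity, while a cleaner reference with BSA points to stickiness. You can also add excess free oligosaccharide to a dissociation well. If the antibody comes off faster, rebinding or bivalent attachment was holding it there.

For a true monovalent KD, use Fab on the same tips, expecting to need higher concentrations, possibly micromolar. Flipping the assay is less attractive because a small sugar gives very little BLI signal. If you only need to rank antibodies, keep the IgG, compare at identical loading and report the result as apparent affinity. A two-site model may fit your current curves nicely, but I wouldn't trust its constants.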